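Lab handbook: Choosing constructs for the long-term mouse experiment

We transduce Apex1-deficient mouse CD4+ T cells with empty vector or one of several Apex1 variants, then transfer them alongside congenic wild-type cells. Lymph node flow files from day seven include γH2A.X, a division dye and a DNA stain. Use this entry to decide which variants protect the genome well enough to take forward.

1. Set activated wild-type cells as the target, with naive cells as the low reference. Healthy proliferating T cells stain brightly because γH2A.X reflects replication and repair signaling.
2. Divide each construct's intensity by the wild-type intensity in the same host. Expect empty vector below one and rescue to approach one. Choosing the dimmest cells would favor failed constructs, since Apex1 loss reduces cycling and plausibly removes the cuts that trigger signaling.
3. Repeat within matched division and DNA-content gates, because cycling alone could explain a difference.
4. Sort by genotype and division on day four or five, and measure abasic sites with an aldehyde-reactive probe. These lesions leave the backbone intact, so dim cells can carry many.
5. Stain for annexin V and cleaved caspase-3 around day five, because failed repair increases apoptosis.
6. Advance variants that restore division and clear lesions. Full-length and redox-dead Apex1 should pass, while endonuclease-dead Apex1 should fail.

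Evidence for the staining direction is limited and differs between labs, so verify it with your empty-vector controls before ranking.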